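An E. coli cell carries about a million of the surface molecules that the antibacterial protein colicin N recognises. Delete an enzyme supplying their crucial sugar, and colicin still drains potassium almost normally, possibly because a few intact receptors suffice. Deleting the enzyme that attaches the sugar abolishes the response.

Now take cultured animal cells. The inhibitor LDN-193189 shuts down SMAD1/5 signalling from one growth factor, BMP, but only dampens that from another, TGF-β. A neighbouring receptor may be responsible. In each case, you would misread the experiment by assuming that your intervention left nothing behind.

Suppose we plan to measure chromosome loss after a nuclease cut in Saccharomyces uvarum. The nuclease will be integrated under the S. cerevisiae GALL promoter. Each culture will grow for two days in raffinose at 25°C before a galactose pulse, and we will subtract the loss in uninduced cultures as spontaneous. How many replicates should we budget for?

Look at what we are subtracting. A control in which the cause is merely suppressed can contain much of the effect, especially when a few molecules can trigger it. Our uninduced cultures correspond to the bacteria with leftover receptor. If they cut, spontaneous loss will read high and the nuclease's contribution low. Early events may also inflate variation between cultures, and replication won't remove the bias.

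We have grounds for suspicion. In S. cerevisiae, GALL gives a fiftieth of GAL1's induced expression, yet more basal expression in raffinose, probably because Gal80 cannot fully inhibit Gal4 once a pair of binding sites is broken. Whether S. uvarum agrees needs testing.

So compare GALL and full-length GAL1 there first, in raffinose, using stable single-copy reporters and subtracting autofluorescence. Build with the tighter one, check its uninduced loss against a nuclease-free strain, and calculate your replicates from the variation in that pilot.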